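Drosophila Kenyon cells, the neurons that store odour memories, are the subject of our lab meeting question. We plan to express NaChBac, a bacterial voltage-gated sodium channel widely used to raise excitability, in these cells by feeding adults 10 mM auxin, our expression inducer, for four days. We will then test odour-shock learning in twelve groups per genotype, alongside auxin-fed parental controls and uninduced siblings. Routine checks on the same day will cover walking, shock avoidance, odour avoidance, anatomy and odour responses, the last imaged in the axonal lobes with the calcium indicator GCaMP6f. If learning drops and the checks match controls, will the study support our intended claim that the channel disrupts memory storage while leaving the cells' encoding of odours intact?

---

A learning deficit with those controls would be convincing in itself. Auxin reaches the whole fly and could affect behaviour, but the auxin-fed parents cover that, while uninduced siblings cover genetic background. Normal walking and avoidance argue against a gross sensory or motor fault, and adult induction with normal anatomy makes miswiring unlikely.

The harder part is what happens between the odour and your fluorescence trace. Kenyon cells encode an odour as a few brief spikes in a small, particular subset of cells. NaChBac inactivates over hundreds of milliseconds, whereas native sodium channels take about a millisecond. It can therefore produce long depolarizations that hold the native channels inactivated, and four days allows time for cells to compensate by reducing their own sodium current. You could end up with fewer normal spikes, despite adding a channel meant to raise excitability.

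Would GCaMP6f reveal that? It reports calcium, smoothed over time, and a plateau can open calcium channels without a normal spike train. Fewer spikes and more calcium per event could therefore yield a similar signal with very different transmitter release. An exact cancellation is not required, only a difference small enough to sit within the variation between flies.

The lobe measurement also pools many axons, losing the identity of the responding cells. Five percent responding strongly could look like fifteen percent responding a third as much. In the second case, your two odours would probably share more cells, so punishment of one would generalize to the other. Learning scores would fall with the storage machinery working perfectly, and innate avoidance, which relies largely on the lateral horn, could remain normal.

So no, that outcome would support impaired learned behaviour with preserved bulk calcium responses, but not your intended claim. I am confident of that gap, though less sure which way the firing will change. Before claiming intact encoding, add whole-cell recordings of odour-evoked spikes and single-cell imaging of the two odours' patterns, both after the same four-day induction.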